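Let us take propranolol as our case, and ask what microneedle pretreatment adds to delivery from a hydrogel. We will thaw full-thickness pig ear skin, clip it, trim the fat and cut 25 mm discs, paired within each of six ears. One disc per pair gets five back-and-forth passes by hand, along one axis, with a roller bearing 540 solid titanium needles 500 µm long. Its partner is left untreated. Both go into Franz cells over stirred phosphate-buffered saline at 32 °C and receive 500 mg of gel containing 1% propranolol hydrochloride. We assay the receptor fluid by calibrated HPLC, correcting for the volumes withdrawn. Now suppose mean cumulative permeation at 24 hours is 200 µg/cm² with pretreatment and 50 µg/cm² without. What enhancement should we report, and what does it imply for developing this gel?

Each donor starts with 5 mg of propranolol hydrochloride, which must leave the gel, cross the stratum corneum and pass through the dermis before being counted. One concern is that hand-rolled needles might merely indent the elastic skin. Some probably will, and penetration will be shallower than 500 µm, but the stratum corneum is only roughly 20 µm thick. Wholesale failure to pierce it would give a ratio near one, so a fourfold increase in paired discs argues strongly against that explanation.

Donor depletion or receptor saturation could compress the difference. However, a 25 mm disc allows an exposed area of roughly 1–2 cm², so the treated skin passes only 200–400 µg, or 4–8% of the dose. In several millilitres of buffer, this is well below solubility. Neither limit matters much, and withdrawn drug is already accounted for.

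Some propranolol will also remain in the full-thickness dermis, which binds it and has no circulation to clear it. The retained amount could rival that in the receptor, delaying appearance in both groups. Dermal resistance matters proportionally more once the surface is breached, so it is more likely to restrain the enhancement than to create it. The result therefore describes passage through the skin, with total uptake requiring tissue extraction.

The enhancement to report is fourfold in cumulative 24-hour permeation across thawed pig ear skin, an additional 150 µg/cm². A steady-state flux ratio would have to come separately from the slopes. The result indicates that the stratum corneum substantially limits delivery and that pretreatment is worth pursuing. For systemic use, however, an illustrative absorbed dose of 10–20 mg daily would need roughly 50–100 cm² of treated skin, compared with 200–400 cm² untreated. Development should next address higher drug loading, irritation and how long the channels stay open in living skin.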